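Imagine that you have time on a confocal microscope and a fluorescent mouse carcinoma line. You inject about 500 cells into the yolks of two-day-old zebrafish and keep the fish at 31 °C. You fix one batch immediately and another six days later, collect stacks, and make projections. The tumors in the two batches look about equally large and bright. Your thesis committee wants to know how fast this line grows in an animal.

You might answer that it doesn't grow. But those two batches leave two questions open, however sharp the images are.

First, would it grow somewhere else? In yolk, tumor cells may multiply, merely persist, or steadily disappear, even when another site supports them well.

Second, what happened in between? Think of B16 melanoma at this temperature. A hundred units of tumor become roughly 170 in three days, or roughly 250 if you start with tumor-repopulating cells. Then, when the fish are five to six days old, burden suddenly falls. Dexamethasone stops this from happening, so we suspect the host's defenses. That is just one model, and laboratories see different things, so you must trace your own curve.

Begin with a pilot in which the same cells go into either the yolk or the perivitelline space, at the same temperature. Keep the fish alive and image them each day with constant settings. Put both fish age and graft age on your axis.

Next, multiply projected area by mean intensity for every deposit and add the products. That is your burden, B. Show that it is proportional to the number of cells injected, and plot it as a percentage of day zero.

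Now look at the shape. If there is a peak, adopt that day for the main experiment. Peak divided by initial burden gives net growth, and final divided by peak gives persistence. With no peak, simply divide final by initial.

If burden falls, run a tolerated dose of dexamethasone beside vehicle. If it still falls, examine the drug's effectiveness, the fish's health, and the reporter. If you get a rescue, don't credit T cells, because steroids do many things and adaptive immunity is weeks away.

Finally, count distant foci on their own, since a shrinking tumor can still spread. To isolate vessel exit, inject the pericardial cavity and, at 12 hours, measure what fraction of the tail's tumor area lies outside vessels.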